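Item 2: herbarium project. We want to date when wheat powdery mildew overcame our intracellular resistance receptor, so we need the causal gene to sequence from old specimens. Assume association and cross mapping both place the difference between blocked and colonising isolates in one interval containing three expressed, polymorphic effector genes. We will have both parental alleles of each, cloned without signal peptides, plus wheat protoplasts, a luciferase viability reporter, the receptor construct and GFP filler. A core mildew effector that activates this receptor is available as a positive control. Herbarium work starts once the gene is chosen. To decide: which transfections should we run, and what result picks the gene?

Three genes with two alleles each give six constructs, and the obvious screen asks which one kills protoplasts together with the receptor. But the positive control is a core effector, so colonising isolates presumably carry an activator of this receptor too, and they grow anyway. The interval could therefore encode a suppressor of recognition. If it does, all six constructs could look inert in that screen, because there would be no response to suppress. A second recognised effector remains possible, since the core protein may be too scarce during real infection to trigger resistance.

Covering both explanations takes eighteen combinations. Transfect each allele without the receptor, with the receptor, and with both receptor and core effector. Add GFP alone, receptor alone, core effector alone and receptor plus core effector, keeping reporter and total DNA constant with filler. Those 22 conditions in triplicate take 66 wells per protoplast preparation, a small cost beside consuming irreplaceable specimens for the wrong gene. The wells without receptor reveal toxicity or general effects on luciferase.

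Relative dose matters most in the suppression wells. A strongly expressed activator can saturate cell death and swamp an inhibitor that works by binding. First titrate the core effector to the lowest dose giving a clear loss of signal, perhaps 60 to 80%, and then supply candidates in severalfold excess over it. Complete rescue would raise luminescence about 2.5 to 5 times, comfortably above ordinary transfection scatter.

Run the full set on three independent preparations, and choose the gene whose alleles differ in the direction of the parental phenotypes. A suppressor is picked if the colonising parent's allele restores luminescence with receptor and core effector while the blocked parent's allele does so less or not at all. A recognised effector is picked if only the blocked parent's allele causes receptor-dependent death. If neither pattern appears, no gene has been identified and the herbarium work should wait.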